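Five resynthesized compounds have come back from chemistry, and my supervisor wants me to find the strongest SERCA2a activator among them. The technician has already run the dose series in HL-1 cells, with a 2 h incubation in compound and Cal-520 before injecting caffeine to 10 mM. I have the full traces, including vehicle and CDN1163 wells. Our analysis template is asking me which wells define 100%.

I'll choose vehicle, scoring each peak-minus-baseline rise as a percentage of the plate's mean vehicle rise. CDN1163 can confirm that the cells respond, but it can also stretch decay to tens of seconds, perhaps through slower Na⁺/Ca²⁺ exchange. That might lift its peak and make cleaner activators look feeble. The evidence is limited, so I'll inspect our own traces.

I also need every well's time from peak to halfway back to baseline. I'll provisionally flag anything beyond double the vehicle time as confounded and compare the five at the remaining doses.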